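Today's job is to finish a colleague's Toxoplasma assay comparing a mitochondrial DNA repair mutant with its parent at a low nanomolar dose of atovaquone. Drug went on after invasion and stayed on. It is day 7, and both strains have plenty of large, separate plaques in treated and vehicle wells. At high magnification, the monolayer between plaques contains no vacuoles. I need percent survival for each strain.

Day 7 would be too early if survivors were growing so slowly under drug that they remained as clusters of vacuoles without clearing. In that case I would leave the drug on until around day 12. Here both strains have already made large plaques, and nothing is lagging between them. Waiting would only risk plaques merging. I'll fix everything today in methanol, stain with crystal violet, and count as usual. Each strain's survival is 100 × treated plaques / vehicle plaques.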